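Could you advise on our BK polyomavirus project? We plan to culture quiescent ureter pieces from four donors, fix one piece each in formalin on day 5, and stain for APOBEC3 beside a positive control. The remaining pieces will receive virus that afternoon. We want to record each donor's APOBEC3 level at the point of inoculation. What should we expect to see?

A single harvest within a week does make me pause, since an early cutoff can turn a sluggish response into an apparent lack of one. Sulfonamide-resistant bacteria get overlooked that way when plates are read at two days, before their colonies show. Infected ureter has a similar lag: APOBEC3 appears mainly in virus-negative neighbours of cells being extruded, so it calls for fixation near day 21, and can be almost absent from antigen-rich tissue at day 14.

That error, however, needs a response that has been triggered and has yet to show. Your fixed pieces never meet the virus, so no response to it is pending. You will probably see little or no APOBEC3, and if the control stains, that is a fair baseline. Fix on day 5 as planned.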